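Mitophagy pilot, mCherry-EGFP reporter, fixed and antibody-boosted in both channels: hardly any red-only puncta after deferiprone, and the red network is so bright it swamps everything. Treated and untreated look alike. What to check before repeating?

My best bet is that the antibody boost is hiding your mitolysosomes. Red-only puncta appear because acid quenches EGFP, but anti-GFP still binds the quenched protein and turns them green again. Meanwhile, anti-RFP amplifies the abundant reporter on the network. I'd drop both antibodies and image native fluorescence.

Fixation is the next suspect, since it collapses the lysosomal pH gradient and can let EGFP recover. Try fresh 3.7% formaldehyde in 200 mM HEPES at pH 7.0 for 10 to 15 minutes, skip permeabilization, and image promptly. Check your mountant too, as many are alkaline.

The quickest test is to image treated and untreated cells live, then image the same wells after fixation and again after staining. The step where the puncta disappear is your culprit. If they never survive fixation, run the experiment live.

If puncta are scarce even live, look at induction. The usual starting point is 1 mM freshly prepared deferiprone for 24 hours in subconfluent cells, and some lines need longer. HIF-1α or BNIP3 induction on a blot confirms that the cells responded. If they did but still show little mitophagy, try a responsive line such as ARPE-19 or SH-SY5Y as a positive control. If the network remains overwhelming without antibodies, choose lower expressers, ideally from a stable line.

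For the repeat, take confocal stacks with sequential channels, set the exposure so that nothing saturates, and keep it fixed across conditions. Score puncta per cell by their red-to-green ratio, which separates them from the network much better than red brightness does. The mito-QC Counter macro for Fiji does this. Include a deferiprone well with 50 to 100 nM bafilomycin A1 for the last few hours, which should reduce red-only puncta and confirm that they depend on acidification.

Your pilot slides can't tell you whether mitophagy occurred, but any spare unstained coverslips are worth imaging before you set up again.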